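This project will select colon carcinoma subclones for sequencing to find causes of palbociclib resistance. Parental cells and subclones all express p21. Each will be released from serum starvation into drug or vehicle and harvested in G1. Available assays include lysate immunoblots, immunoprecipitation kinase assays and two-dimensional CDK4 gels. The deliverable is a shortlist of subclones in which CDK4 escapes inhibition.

**Selection criterion.** We will calculate lysate phospho-T826 pRb divided by total pRb, expressed relative to vehicle. Subclones that maintain this ratio at a dose suppressing it in parental cells will become candidates.

**Excluded criterion.** Persistent T172 phosphorylation or activity in cyclin D1 precipitates will not qualify a subclone, because drug-responsive cells can retain both. Washing should release the inhibitor, and treatment apparently leaves active complexes free of p21 but still recoverable through their cyclin. Selecting on this signal could send sensitive clones for sequencing.

**Supporting measurements.** Every lysate will supply separate cyclin D1, cyclin D3 and p21 precipitates. We will tabulate phosphorylated/total CDK4, activity/recovered CDK4 and protein recovery without combining antibodies. Decreases are expected only with p21, however much of the untreated kinase is p21-bound. They support inhibition but also follow CDK2 or CDK7 inhibition.

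**Validation.** This expectation rests on qualitative evidence from one line, so we will confirm it in parental cells first. Roscovitine throughout stimulation will test sensitivity to cyclin-bound T172 loss, and cyclin D1 precipitation after p21 depletion will test redistribution.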